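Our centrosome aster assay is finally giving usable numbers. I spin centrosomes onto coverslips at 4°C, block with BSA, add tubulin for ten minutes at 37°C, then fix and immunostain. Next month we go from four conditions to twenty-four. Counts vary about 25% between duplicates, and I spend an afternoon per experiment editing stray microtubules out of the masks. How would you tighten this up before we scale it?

I'd get rid of the strays at the bench first, since they cost you the afternoons and probably add to the scatter. My first suspect is spontaneous assembly in the tubulin, followed by microtubules sticking to incompletely blocked glass. Run one pilot, with no-centrosome coverslips alongside:

- Clear the tubulin just before use, at about 100,000 g for 10 minutes at 4°C, to remove aggregates that seed assembly.
- Try 10, 15 and 20 µM tubulin with 1 mM GTP, and take the lowest that gives countable asters.
- Compare your BSA with 1 mg/ml casein. If you currently block cold, also try finishing with ten minutes at 37°C and keeping blocker in the tubulin mix.
- Fix with prewarmed 1% glutaraldehyde in assembly buffer, then quench with fresh borohydride. Add it gently, since shear can turn aster microtubules into strays.

Strays on the blanks implicate the tubulin or surface. If they appear only with centrosomes, suspect breakage, release or contaminants in that prep.

For the scatter, use one master mix, work on a prewarmed metal block in a humid chamber, and stagger starts by 30 seconds so everything gets exactly ten minutes. Co-stain for gamma-tubulin and score 50 to 100 centrosomes per coverslip, including those without asters, so that uneven pelleting doesn't affect the result.

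That marker also lets you automate. Detect each centrosome and measure background-subtracted tubulin intensity in a fixed ring, or count crossings of a circle a few microns out. Distant strays then need no editing. Check this against an experiment you've already scored by hand.

Twenty-four conditions in duplicate is too many to time together, so run batches of about twelve coverslips, each with a reference condition, and split duplicates between batches. Aliquot enough of one tubulin lot and one centrosome prep for the whole series. Before scaling, run six identical coverslips, aiming for variation around 10 to 15%.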